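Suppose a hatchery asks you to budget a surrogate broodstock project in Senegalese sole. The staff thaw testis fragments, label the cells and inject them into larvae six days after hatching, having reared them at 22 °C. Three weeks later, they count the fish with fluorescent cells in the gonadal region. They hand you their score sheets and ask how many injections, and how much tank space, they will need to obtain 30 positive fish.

You could scale up from those sheets, but you would be budgeting around poorly timed injections. Very young larvae seem ideal because their immunity is immature, yet sole take up germ cells best as metamorphosis begins. Expect about a quarter to become positive then, and roughly one in ten or fewer earlier or later. Changing the date can therefore more than halve your bill.

So tell the staff to inspect their larvae daily and inject around day 10 at 22 °C, when they measure about 5.2 mm. An eye that has started migrating is fine, whereas a fully settled fish is too old.

Now do the arithmetic. Larvae injected = positives wanted / (survival × 0.27). If we assume survival of 0.75, then 30 positives require about 150 injections. Add a margin, and leave room for uninjected siblings.

The evidence for that planning rate is limited, so score a first batch at three weeks before buying tanks. Remember, too, that a fluorescent gonad does not guarantee donor gametes.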